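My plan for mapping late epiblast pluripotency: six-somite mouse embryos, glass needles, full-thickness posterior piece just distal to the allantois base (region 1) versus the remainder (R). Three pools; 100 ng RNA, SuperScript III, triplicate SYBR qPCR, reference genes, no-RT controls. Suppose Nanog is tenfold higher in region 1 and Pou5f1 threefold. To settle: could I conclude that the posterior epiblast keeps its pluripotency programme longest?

Start with what goes into the tube. A full-thickness piece contains ectoderm and streak, but also mesoderm and hindgut endoderm. At six somites, primordial germ cells are moving from the allantois base into that endoderm, so even a perfect cut will probably include many of them. They express Nanog and Pou5f1 strongly, and after lysis their transcripts are indistinguishable from epiblast transcripts. Reference genes and no-RT controls cannot reveal this.

Could so few cells matter? Roughly 50–100 germ cells in a piece of a few thousand would be a few percent of the sample, against almost none in R. Somatic Nanog is very low by this stage, so if germ cells express a few hundred times that background, they could supply the whole tenfold enrichment. Pou5f1 lingers more widely in somatic cells, so the same germ cells would raise it less, just as in your supposed result.

The denominator matters too. R is largely differentiating tissue, so it dilutes any remaining epiblast-like cells elsewhere, and a single stage cannot show which region loses expression last.

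You could conclude only that these transcripts are enriched in the posterior piece, and germ cells are the likeliest source of most of the Nanog. Check Dppa3 and Nanos3 in your cDNA, then stain for NANOG and OCT4 with Stella or AP2γ across successive stages, or sort out germ cells with a reporter before qPCR. Claiming retained pluripotency would also need a functional test, such as EpiSC derivation from germ-cell-depleted tissue.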